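Watch manganese vanish from a hydroponic tank and you might conclude that the lettuce has absorbed it. That can overstate uptake twofold or more. Much of the metal never enters the plants, possibly because it precipitates or microbes oxidise it.

Drug analysts can make a similar bookkeeping error when extracting plasma with detergent. At high salt, the detergent settles between two watery layers. Pouring off the top leaves the bottom one to be measured as extract. In both cases, a quantity bears the name of only one of its ingredients.

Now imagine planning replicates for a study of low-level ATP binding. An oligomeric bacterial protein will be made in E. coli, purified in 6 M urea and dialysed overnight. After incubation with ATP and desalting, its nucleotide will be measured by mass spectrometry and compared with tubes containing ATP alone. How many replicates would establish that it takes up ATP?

The answer depends on what the difference between tubes contains. Repetition reduces scatter, but an unwanted contribution recurs in every repeat. Extracted ATP is the total here, like the vanished manganese, and any that the protein held beforehand is the overlooked bottom layer. With enough replicates, a protein that takes up nothing could show highly significant binding.

Harsh purification is no guarantee against this. A protein can emerge from 6 M urea and extensive dialysis still carrying ATP and ADP, apparently from the cells that made it. Traces in a single protein supply no general correction, and ATP-only tubes cannot supply one either.

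So begin with a pilot that includes protein never given ATP and buffer alone, all processed identically. Subtract the appropriate protein-free blank from each protein sample and divide by its recovered monomer. Occupancy with ATP minus occupancy without it is the net gain. Choose the replicate number from the uncertainty of that difference, and budget a no-ATP control for every preparation.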